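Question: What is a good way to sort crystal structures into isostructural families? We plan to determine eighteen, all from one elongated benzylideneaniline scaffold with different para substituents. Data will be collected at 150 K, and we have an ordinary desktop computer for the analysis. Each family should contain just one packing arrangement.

Best answer: Membership means agreeing everywhere, yet the available tools can declare success on a portion. Differences outside that portion go uncounted, so families tend to come out too large.

For your long molecules, the portion in Mercury may be a double layer, which can hold the entire default cluster of 15 while stacking differently in each crystal. In XPac it may be a set of alternate molecules, which still earns the label 3-D. Either could merge distinct packings.

Screen the pairs in XPac using corresponding core atoms, and open each 3-D construct to verify that it leaves nobody's neighbours out. Take the survivors into Mercury with molecular differences allowed, tolerances of 20% and 20°, and 20 to 30 molecules, checking by eye that they span more than a double layer. Put two structures in one family only when every molecule belongs to the construct and the larger overlay is complete.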